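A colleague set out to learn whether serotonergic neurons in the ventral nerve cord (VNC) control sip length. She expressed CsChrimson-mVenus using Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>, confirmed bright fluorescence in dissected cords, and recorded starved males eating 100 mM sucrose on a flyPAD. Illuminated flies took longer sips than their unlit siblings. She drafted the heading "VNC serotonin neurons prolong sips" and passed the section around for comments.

The heading claims a location that this genotype cannot establish. The intersection can also label a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters, which cord dissections would never reveal. The SEL cells lie where known sugar-responsive neurons lie, making them a plausible cause of a sucrose phenotype. She should revise the work as follows.

1. Image brains from the behavioral genotype, staining for mVenus and serotonin. Count SEL and PLP cells in several flies, and assume they were activated unless the images show otherwise.

2. Run full Trh-Gal4 and Trh-Gal4 with tsh-Gal80 beside the intersection. The two restricted genotypes may overlap in the brain, so they cannot be treated as complementary halves.

3. Test fed flies and flies starved for about 24 hours. Because VNC serotonin slows locomotion, trigger about two seconds of light on food contact. Titrate the intensity, keep the unlit siblings, and add illuminated genetic controls.

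4. Analyze sip durations and inter-sip intervals separately. For roughly normal data, use Cohen's d, the mean difference divided by the pooled standard deviation. Otherwise use Cliff's delta, P(test > control) − P(test < control).

5. Compare effect directions across genotypes and hunger states. Even if broad brain activation shortens sips, a few brain cells could lengthen them, so a reversal would not rescue her heading.

6. Name every labeled group. If staining confirms the brain cells, the heading becomes "Activating VNC, SEL and PLP Trh/tsh neurons together prolongs sips in starved males."

She can then probe location by activating SEL cells selectively or by removing the residual brain expression. Her original heading requires longer sips with brain expression verifiably absent. The alternatives are unproven too: the SEL identity rests on position alone, and neither feeding promotion by those cells nor an indirect effect of slower walking has been established.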